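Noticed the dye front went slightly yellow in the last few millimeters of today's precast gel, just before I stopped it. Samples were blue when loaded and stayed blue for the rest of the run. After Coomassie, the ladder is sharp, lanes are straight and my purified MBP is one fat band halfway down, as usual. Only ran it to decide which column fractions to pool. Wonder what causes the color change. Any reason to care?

There's no reason to care, so go ahead and pool your fractions.

The tracking dye, bromophenol blue, is also a pH indicator. It is blue above about pH 4.6 and turns through green to yellow by about pH 3. Most likely, the front met a locally acidic region at the bottom of the gel, near the anode, where electrolysis generates acid during the run.

Your MBP was well above that region, and the sharp ladder and straight lanes show that the separation worked. If the yellowing ever starts much higher up or comes with distorted bands, make fresh running buffer, particularly if you have been reusing it.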